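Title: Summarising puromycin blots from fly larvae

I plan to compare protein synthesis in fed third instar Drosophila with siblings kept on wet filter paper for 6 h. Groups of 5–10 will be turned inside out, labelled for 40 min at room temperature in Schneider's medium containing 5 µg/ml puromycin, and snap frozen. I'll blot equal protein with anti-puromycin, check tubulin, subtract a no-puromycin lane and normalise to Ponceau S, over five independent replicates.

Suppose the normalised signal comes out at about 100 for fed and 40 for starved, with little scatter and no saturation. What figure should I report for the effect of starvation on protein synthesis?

The signal is puromycin attached to nascent chains during the 40 minutes after dissection, so the question is whether any step changes the contrast between the groups.

Schneider's medium does more than keep tissue alive, since it supplies amino acids and sugar to starved cells. Nutrient signalling can respond within minutes, so some recovery is plausible. However, six hours of starvation also reduces systemic insulin signalling and ribosome production, and a short incubation of opened larvae is unlikely to restore the fed state. Complete recovery would have given similar lanes, whereas these differ 2.5-fold. For the true reduction to be even 80%, the medium would have to double starved translation, averaged over the whole pulse, relative to the fed controls. A smaller narrowing is more likely, and would make the result slightly conservative.

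Puromycin itself terminates chains, and the truncated products can be degraded. At roughly 10 µM for a short pulse, it acts mainly as a label, and starved tissue would have to clear these products far faster to create such a gap. Inversion exposes the tissues of both groups to the same bath, and snap freezing stops labelling and degradation together.

The wet paper provides water without usable food, as intended. Fed larvae carry some food protein in the gut, while starved larvae consume some of their own protein, but these shifts should be small beside a 2.5-fold difference. Ponceau S washes off before antibody detection, tubulin provides a check on tissue loading, and the no-puromycin lane accounts for nonspecific binding.

The figure to report is a reduction of about 60%, with starved larvae at about 40% of the fed level. It should be described as protein synthesis per unit total protein, measured by ex vivo puromycin incorporation after 6 h of starvation.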